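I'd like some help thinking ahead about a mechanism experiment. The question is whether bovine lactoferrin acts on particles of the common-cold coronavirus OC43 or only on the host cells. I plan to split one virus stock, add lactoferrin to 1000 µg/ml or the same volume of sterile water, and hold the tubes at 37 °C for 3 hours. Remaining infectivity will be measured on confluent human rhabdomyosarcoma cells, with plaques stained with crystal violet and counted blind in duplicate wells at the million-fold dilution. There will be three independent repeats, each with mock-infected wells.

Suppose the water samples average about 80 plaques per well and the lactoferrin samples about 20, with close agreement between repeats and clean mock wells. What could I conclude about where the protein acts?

My first concern is that lactoferrin travels with the virus onto the cells, where it could block entry and mimic an effect on particles. But a million-fold dilution takes 1000 µg/ml down to 1 ng/ml, roughly 12 pM. Cell protection by lactoferrin generally needs micrograms to hundreds of micrograms per millilitre, so carryover is at least a thousandfold too low to explain a 75% drop. Any protein that stays attached to virions through that dilution has acted by binding particles anyway.

Next I wonder about the three hours at 37 °C. OC43 may lose some infectivity, but both tubes come from one stock and receive the same warming and added volume. Ordinary decay therefore cancels out, and any extra decay caused by lactoferrin is part of the effect being measured.

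I also have to ask what a lost plaque means. Lactoferrin is cationic and might clump virions, so that several score as one plaque. Modest clumping could give a fourfold drop, as could persistent coating or structural damage. That limits what I can say about mechanism, but all three are actions on the particles.

So I would conclude that lactoferrin acts directly on OC43 particles under these conditions, reducing plaque-forming titre by about 75%, or 0.6 log, in a way that survives extensive dilution. An action only on host cells would not explain the result. I would stop short of saying that it destroys virions, and an additional effect on cells remains possible, since these cells never meet an active concentration.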